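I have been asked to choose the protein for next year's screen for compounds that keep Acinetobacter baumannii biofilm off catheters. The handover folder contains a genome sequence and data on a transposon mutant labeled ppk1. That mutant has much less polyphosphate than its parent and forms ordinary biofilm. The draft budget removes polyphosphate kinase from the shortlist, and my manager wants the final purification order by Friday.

Most people would accept the cut, since the product fell and biofilm survived. But I don't yet know which enzyme this mutant lacks. This species has two PPK1s and a PPK2. Losing PPK1B lowers polyphosphate and spares biofilm, whereas losing PPK1A does the reverse. Choosing by product level could make me discard the family or purify the wrong protein.

I will first locate all copies by protein similarity and map the insertion. Next I will measure polyphosphate and biofilm in each copy's mutant, including those with normal polyphosphate, using translucent cells of matched passage. If none loses biofilm, I will combine mutations.

Each strain then gets vehicle or gallein, which inhibits all three enzymes, at a dose that leaves growth intact. I will fit genotype, treatment and their interaction by ANOVA, with Tukey comparisons. I want a mutant that matches the treated parent and responds no further, above the assay's floor.

The evidence rests on one strain and other labs' results are mixed, so the order stays provisional until complementation confirms ours. Catheter efficacy needs its own test.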